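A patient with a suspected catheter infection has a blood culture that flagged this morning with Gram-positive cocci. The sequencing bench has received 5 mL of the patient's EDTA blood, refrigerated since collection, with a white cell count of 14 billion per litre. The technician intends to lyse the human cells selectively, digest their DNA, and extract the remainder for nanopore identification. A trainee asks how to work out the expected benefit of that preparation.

Depleting host cells is customary, but in flagged culture broth it risks pore-killing impurities for little return. Pores sample DNA roughly by abundance, so with host fraction h, T sequenced bases include T(1−h) microbial bases. Perfect depletion delivers T, a gain of 1/(1−h). Incubation lowers h to around 0.3–0.4, making that only about 1.6-fold, so broth is extracted directly.

This EDTA tube was never incubated. White cells supply nearly all its DNA, h exceeds 0.99, and the possible gain exceeds a hundredfold. The technician should deplete as intended.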